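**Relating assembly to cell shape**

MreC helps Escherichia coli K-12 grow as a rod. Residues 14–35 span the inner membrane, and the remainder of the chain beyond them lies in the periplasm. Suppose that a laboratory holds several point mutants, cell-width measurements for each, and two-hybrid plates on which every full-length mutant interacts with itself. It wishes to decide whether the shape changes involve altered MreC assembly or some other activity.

Assembly cannot yet be excluded, because membrane-anchored fusions may report strongly even when the periplasmic contact is damaged. The more revealing construct lacks the anchor and remains in the cytoplasm.

1. Attach T18 and T25 to the N-terminus of residues 33–367, without a signal peptide. This boundary preserves the membrane-proximal helices.
2. Introduce each mutation into both plasmids.
3. Spot alongside wild type, empty vectors and full-length pairs on 40 µg/mL X-gal and 100 µM IPTG. Incubate overnight at 30°C.
4. Provided the wild-type domain is strongly positive, score loss of color, and immunoblot negatives to exclude degradation.

A defect found this way stands even if the full-length pair looks normal. The approach has a slender evidence base, however, so verify both affected and unaffected examples by cysteine crosslinking of intact MreC in cells.

Only then should interaction be set against cell width. Weaker association can accompany either activation or inactivation, so function requires its own measurement. The procedure does not extend to proteins that associate through their membrane helix or need the periplasm to fold.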